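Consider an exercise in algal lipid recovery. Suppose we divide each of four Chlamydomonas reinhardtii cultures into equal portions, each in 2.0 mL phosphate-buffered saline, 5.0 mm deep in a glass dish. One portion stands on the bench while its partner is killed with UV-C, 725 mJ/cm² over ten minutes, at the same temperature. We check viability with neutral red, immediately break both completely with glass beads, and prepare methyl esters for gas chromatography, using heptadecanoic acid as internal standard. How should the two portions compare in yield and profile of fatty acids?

I start with the same fatty acids in both dishes, mostly esterified in membrane lipids. Ten minutes allows little synthesis or consumption, so any sizeable difference must come from destruction or unequal recovery.

Could the light destroy them? Chlamydomonas is rich in oxidizable 16:4 and 18:3, and their oxidation products would drop out of the usual peaks. The dish covers 4 cm², so it receives about 2.9 J, or 6 µmol of photons at 254 nm. However, unconjugated fatty acids barely absorb there, and nucleic acids, proteins and pigments take most of the light. If I roughly assume a micromole of fatty acid, losing a tenth requires about one chain destroyed per sixty incident photons. Sensitized chain oxidation could contribute, but with antioxidants present and immediate processing, I expect less than that. Killing takes far less chemistry than depleting bulk lipid.

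Could they go elsewhere? Damaged cells may leak lipid or release free fatty acids through lipase action. That would matter if I discarded the saline or used only base-catalysed methylation, which misses free acids. Extracting the whole suspension, rinsing the dish and beads, and using acid catalysis recovers both. Complete bead breakage also removes any extraction advantage from UV damage. Heptadecanoic acid added before extraction corrects for subsequent handling losses, though not for earlier oxidation.

I therefore expect essentially the same yield and profile in both portions, despite their different viability, with at most a small decline in the most unsaturated fatty acids after irradiation.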